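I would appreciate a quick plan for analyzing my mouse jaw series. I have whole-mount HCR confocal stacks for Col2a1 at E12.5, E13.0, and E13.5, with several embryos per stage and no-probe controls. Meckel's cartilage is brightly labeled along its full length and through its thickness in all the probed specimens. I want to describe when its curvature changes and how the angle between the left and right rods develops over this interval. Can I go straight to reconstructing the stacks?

Yes, go ahead with the whole mounts. Fresh-frozen sections become necessary when you are dating the first appearance of a faint facial transcript, because an intact specimen can look negative after expression has begun. Your cartilage is bright throughout at every age, and you are measuring its shape, which whole mounts preserve well.

Stage the embryos morphologically, segment the rods with one consistent rule, and trace their centerlines in calibrated three-dimensional coordinates. Then compare curvature and angle across stages, treating each embryo as one replicate.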